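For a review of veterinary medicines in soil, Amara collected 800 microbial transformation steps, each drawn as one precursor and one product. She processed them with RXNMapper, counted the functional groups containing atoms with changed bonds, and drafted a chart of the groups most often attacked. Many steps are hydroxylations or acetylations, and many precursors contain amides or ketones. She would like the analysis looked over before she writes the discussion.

The chart could exaggerate attack at carbonyl groups. Amara's drawings do not supply the incoming oxygen or acetyl group, and RXNMapper can account for a new hydroxyl by moving a carbonyl oxygen there. An intact amide then enters the tally. Such borrowing probably explains why this mapper produces about three times as many partly correct annotations as maximum common substructure (MCS) alignment on unbalanced pairs.

She should rebuild the counts with MCS after standardising charges and tautomers. LocalMapper would also serve, so she need not avoid learned tools altogether. Additions should count at the atom acquiring a neighbour. Losses should count at the departing carbon, or at the retained neighbour when a heteroatom leaves, with ester hydrolysis assigned to the carbonyl carbon. Complex changes need individual inspection.

The tool comparison has a narrow evidence base, so she should annotate roughly 140 randomly chosen steps herself. She should record exact, partial and neighbour-only agreement for each tool and look for relocated oxygens among the partial matches. Only then should she redraw the chart.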